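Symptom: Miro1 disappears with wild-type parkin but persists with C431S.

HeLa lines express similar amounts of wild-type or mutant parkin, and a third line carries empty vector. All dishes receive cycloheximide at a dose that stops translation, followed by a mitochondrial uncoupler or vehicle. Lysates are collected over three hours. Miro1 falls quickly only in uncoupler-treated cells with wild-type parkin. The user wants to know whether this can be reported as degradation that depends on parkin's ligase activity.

Transcriptional repression lowers a protein only by reducing how much of it is newly made. This matters when steady-state levels are compared in growing cells, because C431S can lose parkin's repressor function as well as its ligase function. A recovered band is then ambiguous, and intact parkin fused to a nuclear export signal is the better way to separate the two.

In this experiment, translation was stopped in every dish before the uncoupler was added. Differences in Miro1 mRNA cannot produce differences in the subsequent decline. The catalytic mutant is therefore an appropriate control, and no relocalized construct is needed. Complete the standard chase analysis.

1. Quantify Miro1 from exposures within the linear range. Normalize to total protein or a stable cytosolic protein, since other mitochondrial proteins may also be lost.

2. Divide each value by the time-zero value for the same line. This accounts for any difference in abundance that arose before the chase.

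3. Plot the natural logarithm of the remaining fraction against time. Where the decline is approximately linear, take the negative slope as k and calculate the half-life as ln(2)/k. If less than half disappears, report a half-life longer than the chase.

4. Compare rates across wild type, C431S and empty vector, with and without uncoupler, using independent repeats. Faster loss confined to treated wild-type cells supports dependence on both depolarization and ligase activity.

5. Inspect the whole lane, because ubiquitinated Miro1 can shift upward before it is destroyed. Include a proteasome inhibitor condition if you intend to name the route of disposal.

Once these routine checks are satisfied, report that depolarization-induced Miro1 degradation requires catalytically active parkin. Persistence with C431S is the expected behavior of the control and needs no repair.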